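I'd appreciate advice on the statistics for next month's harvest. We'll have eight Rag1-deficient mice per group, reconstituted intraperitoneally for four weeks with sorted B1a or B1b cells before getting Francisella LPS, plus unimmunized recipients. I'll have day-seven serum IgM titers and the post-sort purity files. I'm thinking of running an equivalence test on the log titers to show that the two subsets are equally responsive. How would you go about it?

Each titer will reflect five weeks of events inside a mouse, whereas the purity files describe only the first day. Over that period, B1a recipients can come to contain both subsets while B1b recipients remain mostly B1b. Their titers can then be comparable without the subsets being equally responsive, and an equivalence test cannot tell the difference.

Since this outcome isn't consistent between laboratories, establish it for your cohort before interpreting the test. Wash out every peritoneal cavity with two 2 ml volumes of PBS. Identify the CD19-positive, IgM-high, IgD-low or negative, CD43-positive, CD23-negative cells, and separate them by CD5 using an isotype control. Each subset's count is the live cell yield times its proportion of live cells.

Where both groups retain their input phenotype, run your test as planned. If the B1a group is mixed, treat any correlation between IgM and subset counts as descriptive, and try seeding a later B1a transfer with a few congenically marked B1b cells to look for outgrowth. For this cohort, state the test result as a comparison of the two transferred populations.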